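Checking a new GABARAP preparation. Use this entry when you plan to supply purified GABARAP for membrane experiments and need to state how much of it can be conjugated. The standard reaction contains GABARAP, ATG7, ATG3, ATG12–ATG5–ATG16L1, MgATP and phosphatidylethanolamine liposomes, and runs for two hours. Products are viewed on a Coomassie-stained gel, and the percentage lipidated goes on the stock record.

1. Set up the full reaction, one without ATG3 and one without ATP. In TECPR1-driven reactions, ATG7 and ATP give LC3B a soluble form that migrates like the lipidated protein and exaggerates conversion. This isn't established for GABARAP with ATG16L1, so check before trusting the shift.
2. After two hours, run an unfractionated portion of each on the usual gel, saving the rest without detergent. Omitting ATG3 blocks lipidation while allowing such a soluble form to appear, whereas omitting ATP would hide it.
3. Look at the lipidated position in both controls. If the no-ATG3 lane has no appreciable extra band there, record the whole-reaction shift and stop.
4. Otherwise, try sedimenting the saved liposomes, for example for 15 minutes at 68,000 rpm in a TLA100.1 rotor. Remove all the supernatant, since leftover liquid carries soluble protein into the pellet.
5. Adjust both fractions to one final volume with sample buffer and load equal volumes, so their intensities are comparable.
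6. Calculate 100 × fast pellet band / summed GABARAP bands in both fractions. Subtract the no-ATG3 result, because sedimentation alone doesn't prove conjugation, and record the difference.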